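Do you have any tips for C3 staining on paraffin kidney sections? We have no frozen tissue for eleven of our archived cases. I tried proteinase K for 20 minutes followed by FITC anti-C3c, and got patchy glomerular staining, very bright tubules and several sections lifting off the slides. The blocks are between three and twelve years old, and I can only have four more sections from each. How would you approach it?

I would keep proteinase K but optimize it on spare tissue before using any more study sections. Choose a case with known C3 positivity on frozen tissue, ideally of similar block age, plus a negative. Try 10, 20 and 30 minutes at a fixed concentration and temperature. Patchy staining often means uneven or insufficient digestion, whereas damaged morphology means too much. Residual plasma staining in capillary lumens suggests underdigestion.

For the lifting, cut fresh 3 µm sections onto charged slides, drain well, bake for an hour at 60 °C and wash gently. Dewax thoroughly and never let them dry afterward.

The bright tubules are probably autofluorescence, which an antibody-free control section will confirm. Try 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after staining, checking that the positive survives. Titrate the antibody from about 1:20, incubating for an hour or overnight at 4 °C.

If FITC remains poor, switch to unconjugated anti-C3c with polymer immunoperoxidase, which avoids autofluorescence and gives permanent slides. Use one section per case for the optimized stain, one for a negative control, and keep two for repeats or immunoperoxidase.

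C3 is less reliably detected in paraffin than in frozen tissue, so report weak or negative cases as inconclusive rather than excluding C3 glomerulopathy.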